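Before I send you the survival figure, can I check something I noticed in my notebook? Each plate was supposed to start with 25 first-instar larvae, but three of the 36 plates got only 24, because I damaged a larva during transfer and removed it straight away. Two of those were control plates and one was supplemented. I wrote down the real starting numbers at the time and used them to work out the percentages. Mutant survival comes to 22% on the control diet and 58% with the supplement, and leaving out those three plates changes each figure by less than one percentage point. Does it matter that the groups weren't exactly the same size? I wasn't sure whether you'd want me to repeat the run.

No, it doesn't matter, and there's no need to repeat the run for this. Groups don't have to be the same size, and you used the real starting numbers, which is exactly right. The damaged larvae were removed before the diet could affect them, so they shouldn't count as deaths. Your check also shows that those plates shift the figures by less than one percentage point, against a difference of 36.

Keep all 36 plates in, and add a line to the legend or methods: "Plates started with 25 first-instar larvae, except for three with 24 (two control, one supplemented) owing to injury at transfer. Survival was calculated from the actual starting numbers."

If the figure doesn't already show each plate as a point, add those so the spread is visible, and then send it over.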